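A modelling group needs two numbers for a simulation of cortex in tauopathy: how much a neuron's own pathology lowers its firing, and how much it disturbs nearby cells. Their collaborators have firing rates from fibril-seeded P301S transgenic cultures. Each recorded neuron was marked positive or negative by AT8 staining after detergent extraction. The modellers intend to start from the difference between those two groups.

Each data point arises from a recording of an intact neuron, followed by a stain of whatever tau survives detergent. Seeding can induce widespread diffuse or punctate phospho-tau that washes away, so affected cells may be labelled negative.

Let unaffected neurons fire at rate U and impaired neurons at U − D. If a fraction f of negatives is equally impaired, their mean is

N = (1 − f)U + f(U − D) = U − fD.

The measured gap is therefore N − (U − D) = (1 − f)D. The simulation would understate the intrinsic effect and might assign the missing fD to influence between cells.

To anchor U, record unseeded P301S cultures, with seeded and unseeded wild-type cultures as fibril controls. Because supporting evidence is limited and laboratories disagree, test whether unextracted AT8 distinguishes your seeded and unseeded cultures. If so, stain without extraction, set thresholds from unseeded cells, and blindly score inclusion-bearing, early-pathology and apparently unaffected neurons. Compare these within coverslips.

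If AT8 is high regardless, score only inclusions with MC1, pFTAA or extraction. Any remaining neighbour deficit could be either undetected pathology or a network effect.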